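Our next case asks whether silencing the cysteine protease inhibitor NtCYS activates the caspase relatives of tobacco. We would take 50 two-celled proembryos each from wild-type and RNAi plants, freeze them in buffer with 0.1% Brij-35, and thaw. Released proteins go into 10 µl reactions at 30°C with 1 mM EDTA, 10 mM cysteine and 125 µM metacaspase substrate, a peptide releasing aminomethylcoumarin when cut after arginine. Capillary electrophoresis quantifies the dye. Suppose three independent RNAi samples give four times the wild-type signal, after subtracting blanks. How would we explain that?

I first ask what differs between these extracts besides any metacaspase. The RNAi sample lacks a cystatin, which directly inhibits papain-like cysteine proteases. Many of those cut readily after arginine, freezing in detergent releases them from their compartments, and cysteine with EDTA is a classic buffer for keeping them active.

I might hope that this background cancels against wild type, but it is exactly what the silencing changes. Blanks won't remove it, and electrophoresis identifies the dye without identifying the enzyme. Losing their inhibitor could easily raise these activities fourfold.

Would metacaspases even work here? Most need calcium, often at millimolar levels, and I have EDTA with none added. A calcium-independent type could contribute at acidic pH, but most should be nearly silent.

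So I'd explain the increase as most likely coming from papain-like, cathepsin-type proteases freed from NtCYS inhibition. It doesn't show metacaspase activation. I'd add back recombinant NtCYS, and separately low-micromolar E-64, expecting either to remove the excess. To look for metacaspases, I'd replace EDTA with several millimolar calcium near neutral pH, block the papain-like enzymes with cystatin in both extracts, and compare the calcium-dependent activity.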